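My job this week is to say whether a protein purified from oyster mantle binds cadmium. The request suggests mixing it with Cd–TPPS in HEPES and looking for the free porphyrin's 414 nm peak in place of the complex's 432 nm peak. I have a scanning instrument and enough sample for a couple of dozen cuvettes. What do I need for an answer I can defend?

A quick "no peak, no binding" could write off a real binder. Proteins can shift this reagent's maximum, perhaps by holding the dye, so I might release TPPS and fail to see it. With so little evidence on that shift, I want my own spectra.

I'll begin at 0.1% SDS, since it can restrain the shift better than less would. My other final concentrations will be 2 µM TPPS, 6 µM cadmium sulfate, 50 mM HEPES–NaOH at pH 8.0 and 0.05 mg/mL protein. I'll sweep 400–450 nm and judge 414 nm against water and 0.1 mg/mL lysozyme.

A negative needs more support. I'll scan cadmium-free dye with and without my top protein load, then repeat both in SDS, to see whether detergent reverses any change in peak height or position. I also need a 432 nm Cd–TPPS blank and a positive known binder in SDS.

If any of that fails, I'll switch to ultrafiltration with ICP-MS. SDS might also unfold the protein, so I'll set aside an aliquot now and confirm my answer without dye or detergent.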